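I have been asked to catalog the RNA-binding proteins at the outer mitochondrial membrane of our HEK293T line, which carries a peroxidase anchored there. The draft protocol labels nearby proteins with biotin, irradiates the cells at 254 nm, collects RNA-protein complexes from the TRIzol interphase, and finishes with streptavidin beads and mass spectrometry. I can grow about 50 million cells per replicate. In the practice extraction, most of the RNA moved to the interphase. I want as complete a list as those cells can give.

The RNA result tells me little about protein yield. A few crosslinks can carry a whole transcript to the interphase, while UV probably leaves most of its bound proteins unattached. The beads will then take only a small share of what remains. My most useful change is to crosslink with mild formaldehyde, which recovers much more protein while still excluding abundant non-binders.

1. I will label with biotin first, since fixing beforehand degrades spatial specificity.
2. I will fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes.
3. I will lyse each replicate in 1 mL TRIzol, add 200 µL chloroform, centrifuge, and keep the interphase, for three separations in total.
4. After methanol precipitation, I will resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, then heat at 95 °C for 20 minutes.
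5. Once it cools, I will digest with 2 µg RNase A/T1 for two hours at 37 °C, then another 2 µg overnight.
6. I will separate again, precipitate the released proteins from the organic phase, and redissolve them for the beads.

Evidence for purity covers only a few markers, so before scaling up I need to blot equal fractions of formaldehyde, UV (400 mJ/cm²), uncrosslinked and no-RNase preparations. I should see RNase-dependent hnRNP C and SRSF1, without histone H3 or actin. That blot will also give me my own fold gain.

For analysis, I will remove glycoproteins, which reach the interphase without RNA, and choose cutoffs maximizing the true-positive rate minus the false-positive rate on reference lists. The cutoff against uncrosslinked cells must be gentle, because proteins with RNA recognition motifs can appear there too. Formaldehyde may also capture indirect partners, so I will confirm important hits with UV.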